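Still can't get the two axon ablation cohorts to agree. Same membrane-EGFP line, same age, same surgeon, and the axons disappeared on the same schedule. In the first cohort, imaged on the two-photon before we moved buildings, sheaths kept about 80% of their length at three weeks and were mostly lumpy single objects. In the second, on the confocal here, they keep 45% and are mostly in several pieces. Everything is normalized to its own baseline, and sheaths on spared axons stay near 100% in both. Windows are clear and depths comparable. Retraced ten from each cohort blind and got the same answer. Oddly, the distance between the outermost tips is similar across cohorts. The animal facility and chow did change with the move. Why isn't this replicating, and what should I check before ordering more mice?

My best bet is that the two microscopes are reporting the same structure differently. Sheaths without axons can become bright lumps joined by thin, dim membrane that two-photon imaging detects but confocal can miss. One lumpy sheath then appears as several pieces and loses summed length while its tips stay put, so your 45% is probably an underestimate. Baseline normalization and spared sheaths won't catch this, because healthy membrane is bright, and blind retracing cannot recover missing signal.

This may not explain the whole difference, so start by comparing tip-to-tip path lengths per mouse and inspecting the raw confocal gaps at high contrast. Then image the same affected and spared sheaths on both types of microscope on the same day, borrowing a two-photon (920 nm) if necessary. Failing that, compare your usual confocal stack with one at about 2 Airy units with more power and averaging. If the gaps fill in, detection is the problem. You can also bleach one piece, since refilling at its neighbor's expense shows continuity. If only fixed tissue remains, stain both cohorts for GFP and MBP and image them together.

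Only if the difference survives matched imaging would I pursue faster fragmentation due to chow or facility health status. Hold off on ordering mice, and report outer span and bright fraction separately, without pooling the cohorts. For future length measurements, use two-photon throughout, counting lumps and their dim links as one sheath.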